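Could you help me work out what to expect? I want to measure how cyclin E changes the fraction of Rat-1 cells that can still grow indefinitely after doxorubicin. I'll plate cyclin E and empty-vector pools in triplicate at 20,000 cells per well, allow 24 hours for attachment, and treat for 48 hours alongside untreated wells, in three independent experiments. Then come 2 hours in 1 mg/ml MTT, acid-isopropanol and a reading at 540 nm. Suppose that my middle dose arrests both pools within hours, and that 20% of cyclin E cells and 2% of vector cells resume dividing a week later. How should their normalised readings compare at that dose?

I first line up the clocks. The cells arrest within hours, the plate is read at 48 hours, and the difference between the pools emerges about a week later. At the reading, a cell that will recover and one that will never divide again can both be attached and reducing MTT. For the assay to distinguish them, the permanently arrested cells would have to die or lose their metabolism within two days, and nothing in this scenario requires that. Such cells often persist and enlarge.

Next I estimate the numbers. With a doubling time of roughly a day, 20,000 cells become perhaps 30,000 to 40,000 by treatment, and untreated wells reach 120,000 to 160,000 if space allows. Both arrested pools stay near their pretreatment number, giving about 25% of control, or perhaps 30–50% once larger cells make more formazan. The future dividers number roughly 7,000 against 700, but each group sits within the same total of about 35,000 active cells, so that tenfold difference adds essentially no signal.

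I also wonder whether the controls run out of room. In a 96-well plate they would become confluent early, pushing both normalised readings considerably higher. Differences in cell size or untreated growth could separate the pools a little, but would not measure recovery.

I expect the two normalised readings to be about the same, wrongly suggesting that cyclin E has little effect on lasting survival. I would use a colony assay instead, treating for 48 hours, washing and replating counted cells at several densities, from roughly 200 to 10,000 per dish. Because division resumes only after a week, I would allow about three weeks, count colonies of at least 50 cells and correct for each pool's untreated plating efficiency. That should reveal something near 20% versus 2%, provided the recovering cells keep dividing, which replating some colonies would confirm.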